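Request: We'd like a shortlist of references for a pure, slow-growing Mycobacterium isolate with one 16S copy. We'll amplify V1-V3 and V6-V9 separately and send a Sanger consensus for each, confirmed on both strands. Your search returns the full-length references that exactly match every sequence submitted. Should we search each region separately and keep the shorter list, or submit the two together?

Reply: Combining separate amplifications can cause trouble when a model dictates their relative yields, because its adjustable terms then have to absorb any imbalance. In community reconstruction, that means adding references to account for one region's excess reads, and the combined list can end up longer than a single region's.

For that to happen, something must be fitting read counts. Your search has one confirmed sequence per region and simply asks whether a reference matches both. PCR yield never enters the calculation. The result is a true intersection, which cannot be longer than either separate list, so submit the two together.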